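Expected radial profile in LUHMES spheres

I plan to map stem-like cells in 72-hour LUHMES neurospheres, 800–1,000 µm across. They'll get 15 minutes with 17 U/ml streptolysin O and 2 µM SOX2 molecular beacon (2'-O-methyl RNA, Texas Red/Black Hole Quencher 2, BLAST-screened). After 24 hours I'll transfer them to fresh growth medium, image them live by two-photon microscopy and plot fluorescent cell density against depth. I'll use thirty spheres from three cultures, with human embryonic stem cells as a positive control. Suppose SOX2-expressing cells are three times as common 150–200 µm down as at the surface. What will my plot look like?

A cell can light up only if it both contains SOX2 mRNA and receives beacon, so the question is whether loading reaches 150–200 µm, roughly fifteen to twenty cell layers down.

Streptolysin O is a protein of about 60–70 kDa. Even without binding, it would diffuse only around 100 µm through packed tissue in 15 minutes, as a rough estimate. It also binds membrane cholesterol, so the first cells it meets will remove much of it. Permeabilisation will be concentrated in the outer few layers, and loading at depth need only fall threefold to erase your enrichment. The likely drop is much larger.

The following 24 hours won't repair this, because the pores reseal and beacon diffusing inward has little access to intact cytoplasm. Any that is endocytosed may give puncta unrelated to SOX2. Some labelled cells may move inward, but probably too few to restore the profile, and scattering further dims deep signal. Your stem cell control shows that the beacon works without testing penetration.

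To get the true distribution, fix and section spheres, then stain for SOX2 protein or mRNA and count positives per nucleus. An always-fluorescent oligonucleotide delivered identically would map the loading.

Your live plot will most likely be highest in the outer few tens of micrometres and fall towards background by 150–200 µm, mainly tracing delivery and missing the real threefold rise.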